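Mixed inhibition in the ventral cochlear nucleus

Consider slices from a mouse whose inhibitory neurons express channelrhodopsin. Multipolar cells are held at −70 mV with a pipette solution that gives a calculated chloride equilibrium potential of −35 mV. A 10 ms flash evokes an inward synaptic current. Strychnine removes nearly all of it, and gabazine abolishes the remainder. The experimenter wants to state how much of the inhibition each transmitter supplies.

Measure the current-voltage relation of each component in every cell, and compare their slope conductances. Current is g × (V − E), so amplitude ratios equal conductance ratios only when the reversals match. Even in a dialysed cell, GABA-A and glycine currents can reverse 10–15 mV apart, and up to about 30 mV negative to the calculated ECl. Holding at −70 mV may leave GABA with almost no driving force, understating its ratio to glycine severalfold.

1. With a caesium internal containing QX-314, apply 800 ms steps from −105 to +15 mV in randomized 10 mV increments. Flash about 600 ms into each step. Collect four repeats, leaving 10 seconds between trials.
2. Repeat in strychnine, then add gabazine to confirm complete block.
3. Fit a cubic polynomial to the surrounding baseline, excluding about 100 ms of response, and subtract it.
4. Average the evoked current 4–20 ms after flash onset.
5. Calculate V = command − junction potential − total current × uncompensated series resistance.
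6. Fit splines, since the relations may rectify. The strychnine curve represents GABA. Control minus strychnine, at matched corrected voltages, represents glycine.
7. Read each reversal at the zero crossing and each conductance as the slope at −60 mV. Report g_GABA/(g_GABA + g_gly) per cell.

Check the answer against currents at +10 to +40 mV, where such reversal differences inflate the GABA/glycine ratio by only about a tenth to a quarter. State the flash duration and averaging window, because longer flashes favour the more sustained GABA response. Somatic slopes can still underestimate distal synapses.

The separation of reversals is unexplained, and laboratories differ on whether it occurs. Inspect your own zero crossings. If they coincide, current ratios are sufficient.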